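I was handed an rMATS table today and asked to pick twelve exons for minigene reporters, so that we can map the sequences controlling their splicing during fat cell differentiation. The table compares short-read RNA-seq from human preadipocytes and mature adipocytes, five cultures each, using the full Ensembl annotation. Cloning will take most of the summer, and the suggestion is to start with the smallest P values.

Before choosing anything, I must establish that both the included and skipped forms exist. Pooling both stages, I will require split reads on the skipping junction and on each inclusion junction separately. rMATS derives its templates from Ensembl, whose unexpressed isoforms can swell the hit list with both genuine events and absent structures. Even a tiny P value could therefore have me cloning a reporter for splicing these cells never perform. I will keep supported candidates and, since this check is unvalidated, run RT-PCR before ordering constructs.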